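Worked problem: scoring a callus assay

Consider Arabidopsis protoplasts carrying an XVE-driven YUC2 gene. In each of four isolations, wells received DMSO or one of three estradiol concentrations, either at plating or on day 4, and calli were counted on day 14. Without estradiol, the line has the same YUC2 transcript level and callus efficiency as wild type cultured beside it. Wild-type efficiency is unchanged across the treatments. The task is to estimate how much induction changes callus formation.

Each count records the few protoplasts that rebuilt a wall and kept dividing, so it reflects both the treatment and the quality of that day's preparation. Vehicle wells from the same preparation provide a natural baseline.

That baseline misleads when an uninduced construct makes enough product to alter the phenotype. Part of the gene's effect then sits in the control, and the main test must be against equally treated wild type at each dose. Here, however, the uninduced line matches wild type in both transcript and callus formation, and estradiol itself has no effect. Induced versus vehicle is a valid test.

Divide calli by protoplasts plated for each well. For every dose and day, divide this efficiency by that of the same day's vehicle well within the isolation. Average the logarithms of the four ratios, calculate a t interval with three degrees of freedom, and back-transform to obtain the fold change. Correct significance tests for the six comparisons. Report the two days separately, since the response can depend on how close the cells are to dividing.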